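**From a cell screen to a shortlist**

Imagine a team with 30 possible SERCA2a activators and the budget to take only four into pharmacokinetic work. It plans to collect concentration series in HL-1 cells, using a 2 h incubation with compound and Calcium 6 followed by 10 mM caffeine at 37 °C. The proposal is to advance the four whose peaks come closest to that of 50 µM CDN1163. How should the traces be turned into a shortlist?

A caffeine trace arises when RyR2 channels open and stored Ca²⁺ enters the cytosol. Its height is conventionally read as store content, and its decline as extrusion by the Na⁺/Ca²⁺ exchanger, NCX. One might therefore expect a SERCA activator to affect height only. Under these conditions, however, CDN1163 also draws out the decline, and half-decay rises with concentration from a few seconds to just short of a minute. This is not true of every activator, since one series of cyclopropanol-bearing benzothiazepines raises the peak while decay stays fast. Matching the CDN1163 peak would leave the team unaware of which behavior it was selecting.

1. **Characterize the control.** Run 0.1% DMSO beside 1, 5, 15 and 50 µM CDN1163 on a single plate.

2. **Capture the whole response.** Acquire 10 s of baseline and continue for 3 min after caffeine, sampling at 2 s intervals.

3. **Scale to vehicle.** Subtract baseline from peak, divide by the average DMSO amplitude, and fit this ratio against concentration.

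4. **Time the decline.** At each concentration, find how long the signal takes to drop from its peak to the midpoint between peak and baseline.

5. **Assign the control its role.** CDN1163 demonstrates that the cells respond. Regard it as a clean 100% only where its half-decay resembles vehicle. If an amplitude-only reference is needed, a lower concentration that still lifts the peak is the first thing to try.

6. **Group the candidates.** Separate those that chiefly increase height from those that also extend the signal, and retain both groups. A long tail does not by itself prove NCX inhibition, an off-target effect or a false peak.

7. **Confirm pump activation.** Test the strongest members of each group in an NADH-coupled ATPase assay on cardiac microsomes. Potency there can differ from cellular potency by more than tenfold, so do not require matching values.

Select the four from the confirmed activators, ranked by their vehicle-normalized curves and with half-decay listed for each.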